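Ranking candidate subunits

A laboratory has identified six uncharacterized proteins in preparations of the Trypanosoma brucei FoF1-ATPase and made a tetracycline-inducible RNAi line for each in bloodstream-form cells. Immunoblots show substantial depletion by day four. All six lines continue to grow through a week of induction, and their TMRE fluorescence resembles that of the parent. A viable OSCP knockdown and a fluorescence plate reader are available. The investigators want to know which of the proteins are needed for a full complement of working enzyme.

Continued growth with normal TMRE staining does not clear any of these candidates. Bloodstream cells can lose over nine-tenths of a subunit and still maintain their potential. Oligomycin is also a weak test, since strong depletion may shift its EC50 only about twofold. Use carboxyatractyloside, which blocks the ADP/ATP carrier supplying the enzyme and can give shifts of tenfold or more. Cells with few complexes probably tolerate restricted ATP delivery poorly, although reduced carrier abundance may contribute and neither explanation is proven.

1. Check solubility and cost. Intact cells can require millimolar carboxyatractyloside, although 1 µM suffices after permeabilization.
2. Pilot both inhibitors on the OSCP line and the parent, each with and without tetracycline. The supporting evidence is limited, so verify the advantage locally. Judge each drug by its shift relative to replicate scatter, regardless of potency.
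3. Induce for about four days to deplete existing complexes, adjusting the timing from growth curves and immunoblots.
4. Plate induced and uninduced cells together, each with its own drug-free controls. Use nine or ten threefold-spaced doses, with the highest set by the pilot.
5. Read viability with resazurin, fit both curves and calculate shift = EC50(uninduced)/EC50(induced). If uninduced cells never reach half inhibition, report the top dose divided by the induced EC50 as a lower bound.
6. Set the hit threshold from the variation in parental log ratios.
7. Examine hits on blue native immunoblots for loss of monomers and dimers, and for the free F1 that accumulates with Fo defects. Blot for the carrier and measure ATP-driven polarization with safranin O in permeabilized cells.

Confirmation is necessary because defects in the carrier or mitochondrial ATP supply can also score. Shift size does not measure complex loss, and assembly factors may behave differently from structural subunits. Any line that stops growing should be examined early and directly.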